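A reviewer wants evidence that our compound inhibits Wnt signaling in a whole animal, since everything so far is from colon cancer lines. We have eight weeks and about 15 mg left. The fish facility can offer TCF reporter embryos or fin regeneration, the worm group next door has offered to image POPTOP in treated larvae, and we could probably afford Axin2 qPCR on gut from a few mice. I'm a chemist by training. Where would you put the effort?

I'd put the effort into the zebrafish TCF reporter embryos. They give you a direct pathway readout in an intact vertebrate within days, and you simply add compound to the water. At a molecular weight of 400, 10 ml at 10 µM takes just 40 µg, so the whole study should need only 1 to 2 mg.

Spend the first week finding a tolerated range, trying 0.3 to 30 µM in no more than 0.5% DMSO and watching for precipitation. Ask the facility to remove the chorions (eggshells) and treat from about 24 to 48 hours after fertilization, once the body plan is established. Then run three tolerated doses with about 20 embryos each, across three independent clutches, imaged at fixed settings and scored blind. Include vehicle, 10 µM IWR-1 as a positive control, and ideally an inactive close analog, which is strong evidence for specificity. Ask for a destabilized GFP line, because ordinary GFP lingers and can hide inhibition. Confirm with qPCR for axin2 and lef1 after six to eight hours of treatment. That should fit into five weeks.

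Before starting, check that your target is conserved in fish. If the compound acts only on APC-mutant cells, normal embryos may respond weakly, so ask about apc mutants.

Fin regeneration is a reasonable functional extra, but general toxicity also blocks regrowth, so it is weak evidence alone. I'd skip the worms, since they take up many compounds poorly and their Wnt pathway is divergent enough that a negative would tell you little.

Mouse gut Axin2 is the better choice if the reviewer specifically wants a mammal and you already have formulation and exposure data. One 25 mg/kg dose in five mice takes about 3 mg before losses, with tissue collected around six hours later alongside vehicle controls. Reserve 8 mg for that fallback and check now that an approved animal protocol covers it.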